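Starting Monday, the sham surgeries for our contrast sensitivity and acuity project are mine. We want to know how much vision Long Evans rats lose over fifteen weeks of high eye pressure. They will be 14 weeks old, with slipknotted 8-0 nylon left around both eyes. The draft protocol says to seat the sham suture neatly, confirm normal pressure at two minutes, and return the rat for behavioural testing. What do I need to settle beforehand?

The word "neatly" has to go. If I tie snugly, I should expect about half of my sham eyes to develop lasting hypertension within three to five weeks, however good the two-minute reading looks. They will lose ganglion cells and acuity, making our effect look smaller than it is.

I want to see space between the nylon and the conjunctiva once I have finished the slipknot and its three throws. Even then some eyes will become hypertensive, so the larger change is to my calendar. I need a week of alternate-day tonometer habituation, a baseline, and an awake session between 10 am and noon in each of the fifteen weeks. I'll average two readings when they are within 2 mmHg and otherwise take the median of three.

Loose shams also lose some acuity, so I won't describe their vision as untouched.

Today I'll amend the protocol to require visible gaps, weekly pressures, and exclusion of any sham eye with fewer than 80% of its readings below 20 mmHg.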